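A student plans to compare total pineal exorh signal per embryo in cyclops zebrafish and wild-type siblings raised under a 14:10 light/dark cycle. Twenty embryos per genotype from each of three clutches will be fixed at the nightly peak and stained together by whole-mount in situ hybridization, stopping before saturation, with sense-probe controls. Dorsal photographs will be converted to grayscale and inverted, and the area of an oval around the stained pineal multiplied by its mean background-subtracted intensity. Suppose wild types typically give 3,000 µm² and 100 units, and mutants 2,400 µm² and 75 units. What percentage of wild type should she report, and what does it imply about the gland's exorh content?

Area multiplied by mean background-subtracted intensity gives integrated signal, which is 3,000 × 100 = 300,000 for wild types and 2,400 × 75 = 180,000 for mutants. Could a smaller mutant pineal distort this comparison? It would matter for a claim about expression per cell, but she is measuring the total per gland, and having less expressing tissue is a real part of that total. The mutant stain covers 80% of the area at 75% of the intensity, and both belong in the result.

She should report 60% of wild type, indicating that the mutant gland contains less exorh mRNA at the nightly peak, by roughly 40% on this semiquantitative stain.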